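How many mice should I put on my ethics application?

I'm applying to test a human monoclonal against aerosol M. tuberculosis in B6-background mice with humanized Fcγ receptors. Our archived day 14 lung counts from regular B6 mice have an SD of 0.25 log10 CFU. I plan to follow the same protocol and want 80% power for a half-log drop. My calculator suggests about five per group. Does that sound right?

That calculation assumes your archive describes the new mice, and it may not. Even on a B6 background, the humanized line can have lower lung counts at two weeks with no treatment at all. It tends to catch up by four. Extra animals won't restore much sensitivity if your controls are already near the detection floor.

Write the application around a day 21 endpoint, and include two intraperitoneal injections of 50 μg, one the day before challenge and one ten days after, to keep antibody present. Should reviewers ask about anti-human responses, those generally appear at four to five weeks.

Now calculate n ≈ 16 × (SD/difference)² with the humanized line's three-week SD. If that were 0.45, for example, a half-log drop would require 13 per group.

Because the evidence is narrow and colony effects remain possible, also request an untreated pilot if you can. Two strains at weeks two, three and four, with seven or eight mice each, comes to 42 to 48 animals in one aerosol run. That checks your date and supplies your SD.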